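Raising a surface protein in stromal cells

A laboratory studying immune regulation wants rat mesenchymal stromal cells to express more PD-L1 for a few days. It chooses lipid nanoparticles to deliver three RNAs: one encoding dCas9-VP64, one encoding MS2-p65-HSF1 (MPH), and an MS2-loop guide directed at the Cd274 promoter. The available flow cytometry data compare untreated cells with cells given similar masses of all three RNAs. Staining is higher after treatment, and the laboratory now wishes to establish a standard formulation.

The decisive quantity in this formulation is the amount of MPH. When it is too abundant, a promoter can become active with no targeting guide at all. One unproven explanation is that the surplus acts freely once the guide's loops are occupied. Higher staining from a mixture of similar masses therefore leaves open whether the guide contributes anything.

Begin with dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. For a total RNA mass T, the amounts are 0.443T, 0.0035T and 0.554T. About 180 ng is a reasonable first total for 100,000 cells, giving 80 ng, 0.6 ng and 100 ng. Note how little MPH this is. Even a fivefold cut from parity with the guide leaves roughly thirty times as much.

Next, prepare particles for each RNA individually, since diluting a combined preparation cannot alter its composition. Keep dCas9-VP64 and guide constant across an MPH series running from about 100 ng to 0.1 ng, with a zero-MPH condition. Give each dose once with the targeting guide, preferably a proven one, and once with a scrambled MS2-loop guide. Neither untreated cells nor reporter-mRNA particles can replace this control, as neither contains MPH.

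At each dose, calculate specific activation as the percentage of PD-L1-positive cells with the targeting guide minus the percentage with the scrambled guide. Select the lowest dose that brings this close to its peak while scrambled cells stay near the untreated baseline. A real response may involve only a minority of cells.

Finally, encapsulate the RNAs together in the selected proportions and titrate the total, again with a scrambled control. Any renewed background calls first for less MPH, and for an MPH-only well to identify the cause.

Evidence for the starting ratio is limited, and promoters that do not respond to NF-κB may be less affected. Repeat the series whenever the promoter, cells or particles change. The ratio does not transfer to plasmid or viral expression.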